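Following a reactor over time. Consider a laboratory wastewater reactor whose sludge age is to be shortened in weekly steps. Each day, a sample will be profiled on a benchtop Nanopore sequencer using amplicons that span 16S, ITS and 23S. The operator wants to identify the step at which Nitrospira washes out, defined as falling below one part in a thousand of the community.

The natural first move is to collect over 3,000 reads and accept a zero as washout. Yet long operon sequencing can skip an abundant genus despite detecting it in other samples. This is only thinly documented, on PacBio, and findings vary by laboratory, so each setup needs checking. Take a known mixture containing Nitrospira through the whole procedure twice, requiring every member near its expected share. Trust depth-based limits only for strains that pass. Otherwise log "not detected by this workflow", and declare washout only with independent support, such as qPCR.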